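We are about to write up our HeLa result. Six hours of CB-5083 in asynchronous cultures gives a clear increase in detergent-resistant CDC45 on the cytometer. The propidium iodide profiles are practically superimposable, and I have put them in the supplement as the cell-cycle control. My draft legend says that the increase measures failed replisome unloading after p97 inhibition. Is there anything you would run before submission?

Yes, test whether those cells were moving. Blocking p97 seems to freeze all phases simultaneously, so profiles can match while stalled forks retain CDC45.

Apply 10 µM EdU for half an hour, wash it away, then add drug or vehicle. Harvest immediately, midway, at six hours and when controls complete S phase. Among undivided EdU-positive cells, follow (mean DNA − G1 peak)/(G2 peak − G1 peak), which should rise from around 0.5 towards 1 with vehicle. If it rises less with drug, your legend may overstate the unloading defect.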